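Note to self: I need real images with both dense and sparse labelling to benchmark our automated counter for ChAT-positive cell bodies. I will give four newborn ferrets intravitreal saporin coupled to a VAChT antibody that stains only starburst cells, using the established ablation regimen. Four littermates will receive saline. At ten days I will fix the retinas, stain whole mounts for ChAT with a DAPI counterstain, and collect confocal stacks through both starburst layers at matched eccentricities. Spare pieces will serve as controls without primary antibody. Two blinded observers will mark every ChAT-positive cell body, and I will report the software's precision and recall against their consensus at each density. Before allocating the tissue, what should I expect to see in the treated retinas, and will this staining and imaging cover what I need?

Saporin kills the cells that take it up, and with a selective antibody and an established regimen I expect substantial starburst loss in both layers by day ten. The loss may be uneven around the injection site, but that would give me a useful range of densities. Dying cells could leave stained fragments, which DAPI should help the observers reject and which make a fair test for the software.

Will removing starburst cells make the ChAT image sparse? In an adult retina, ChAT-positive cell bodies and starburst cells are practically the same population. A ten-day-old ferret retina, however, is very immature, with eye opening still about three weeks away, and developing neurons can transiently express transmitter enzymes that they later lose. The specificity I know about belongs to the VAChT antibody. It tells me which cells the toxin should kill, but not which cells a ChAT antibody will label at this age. The two proteins come from a shared gene locus and are normally expressed together, though, so starburst cells should still account for most of the label. With an established regimen for removing them, I have good reason to expect sparse fields.

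Would the identity of the remaining cells change my result? I am scoring the software against people who mark every ChAT-positive cell body in the very same stacks. A labelled cell of another type is a valid target for both, and a survivor that has lost its label is invisible to both. Even if the toxin kills other classes of cell, the comparison holds, because I am attributing nothing to starburst loss. Nor do I need a particular degree of depletion, since the observers' counts will give me each field's density.

I expect a dense mosaic in the saline retinas and far fewer, possibly patchy, ChAT-positive cell bodies in the treated ones. Stacks through both layers, DAPI and the pieces without primary antibody cover what the benchmark needs, so I will allocate the tissue as planned.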